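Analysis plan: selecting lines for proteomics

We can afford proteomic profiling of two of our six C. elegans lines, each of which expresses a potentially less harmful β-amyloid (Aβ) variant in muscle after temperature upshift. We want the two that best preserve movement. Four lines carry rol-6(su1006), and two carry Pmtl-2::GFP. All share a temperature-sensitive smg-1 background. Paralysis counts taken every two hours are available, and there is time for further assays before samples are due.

Selection will rest on each line's delay relative to a wild-type Aβ reference with its own marker. Ranking raw paralysis times would favor the four Roller lines, since Rollers paralyze later than GFP-marked worms with the same construct. We could then spend the budget profiling variants that offer no protection.

1. We will assay each line beside its marker-matched reference in the same smg-1 background, with three populations totaling over 100 worms per genotype, at least three times. Existing runs without that reference will not enter the ranking.
2. We will read the time to 50% paralysis (T50) from each curve and calculate T50(variant) minus T50(matched reference) within each run.
3. We will measure whole-lane Aβ by immunoblot about 24 hours after upshift, normalized to loading, and flag low expressers.
4. We will shortlist the lines with the largest consistent delays and comparable expression. Where possible, we will confirm the direction in independent pairs carrying the other marker.

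No universal Roller offset will be applied, because the evidence covers few strains and the size may vary.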